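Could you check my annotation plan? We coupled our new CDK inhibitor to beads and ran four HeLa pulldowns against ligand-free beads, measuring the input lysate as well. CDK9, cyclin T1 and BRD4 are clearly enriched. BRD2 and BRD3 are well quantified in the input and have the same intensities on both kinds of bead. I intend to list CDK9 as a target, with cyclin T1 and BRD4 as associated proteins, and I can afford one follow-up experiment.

Your plan is sound. List CDK9 as the target and cyclin T1 and BRD4 as probable indirect captures.

I would hesitate if BRD2, BRD3 and BRD4 had risen together. That happens on chemically diverse kinase-inhibitor beads, including VI16743, and it warrants a putative direct-binder label even when CDK9 is present and the ligand has no evident acetyl-lysine mimic. Kinase inhibitors can bind the bromodomain pockets that these proteins have in common.

In your experiment, however, BRD2 and BRD3 were available and measurable, yet the ligand did not enrich them. The one family member you recovered is the one of these three with a C-terminal motif for recruiting CDK9-cyclin T, and both of those partners came with it. This is just what capture through the kinase predicts.

For the follow-up, do the usual partner check. Preincubate lysate with increasing doses of a different, selective CDK9 inhibitor, repeat the pulldown, and plot each protein relative to vehicle. BRD4 and cyclin T1 curves that follow CDK9 would support your annotation. You can go ahead with the table meanwhile.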